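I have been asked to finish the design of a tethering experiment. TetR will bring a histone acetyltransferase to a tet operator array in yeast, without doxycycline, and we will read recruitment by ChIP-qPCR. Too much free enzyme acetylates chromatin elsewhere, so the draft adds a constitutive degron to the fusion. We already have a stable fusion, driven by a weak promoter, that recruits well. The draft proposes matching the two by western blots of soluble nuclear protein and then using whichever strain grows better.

What I need is enzyme on the array, and the blot only reports the pool available to bind. A stable TetR fusion leaves its operator by dissociating. A degron fusion can also leave by being degraded, so its apparent Kd becomes (koff + kdeg)/kon, the sum of those two loss rate constants divided by the association rate constant. For a binder as tight as TetR, the added term could dominate. Matching bands could hide very different amounts of tethered enzyme.

I will therefore keep the stable fusion and reduce stray acetylation by weakening its promoter further. I will run ChIP across a promoter series, with an untagged control, and take the lowest expression at which array recovery is close to its plateau.

If we still want the degron strain, it needs its own ChIP series, compared at matched soluble protein. I expect little difference at saturation, but we are deliberately aiming low. I will not calculate a correction from half-life, since the support comes from one degron on LacI, and a degron might also hinder binding directly.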